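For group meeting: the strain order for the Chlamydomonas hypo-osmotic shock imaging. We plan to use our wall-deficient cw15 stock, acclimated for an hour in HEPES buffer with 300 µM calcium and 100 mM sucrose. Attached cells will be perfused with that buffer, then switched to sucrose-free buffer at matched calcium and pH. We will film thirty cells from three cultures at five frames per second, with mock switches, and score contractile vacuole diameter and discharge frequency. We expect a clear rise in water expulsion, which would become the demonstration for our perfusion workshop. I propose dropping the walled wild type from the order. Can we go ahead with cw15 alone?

The concern with cw15 alone is that cells without a wall might burst before their contractile vacuoles respond. Taking the cytosol as roughly 150 to 200 mOsm and the sucrose buffer as about 110 to 120, assuming dilute HEPES, the cells start with a modest inward water gradient. Removing sucrose adds 100 mOsm to it, which should raise influx about twofold to fourfold. Baseline pumping may be slow, but that would sharpen the contrast.

Can the vacuoles keep up? A cell 8 micrometres across holds about 270 femtolitres. Two vacuoles, each 2 micrometres across and emptying every fifteen seconds, expel around 30 femtolitres per minute. This is the scale of pumping in ordinary dilute medium, where cw15 grows routinely, and the sucrose-free buffer imposes only a moderately greater load. Even a minute of delayed adjustment would add roughly ten percent to cell volume, or three percent to diameter. Transient swelling is thus more probable than widespread lysis.

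An hour in sucrose may allow some solute accumulation, but this mild treatment should not greatly enlarge the gradient. The shock might also trigger calcium signals or flagellar loss, neither of which should prevent vacuole cycling. Matched calcium and pH, together with mock switches, separate the osmotic response from the effects of buffer exchange and flow.

Five frames per second gives dozens of images per cycle, enough to capture maximum diameter and count discharges. Scoring both is useful because a 26 percent increase in diameter doubles the expelled volume even if frequency barely changes. Thirty cells from three cultures should readily reveal an effect that large.

A clear rise in water expulsion is very likely, and the demonstration makes no claim that requires a walled comparison. Go ahead with cw15 alone and drop the wild type from the order.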